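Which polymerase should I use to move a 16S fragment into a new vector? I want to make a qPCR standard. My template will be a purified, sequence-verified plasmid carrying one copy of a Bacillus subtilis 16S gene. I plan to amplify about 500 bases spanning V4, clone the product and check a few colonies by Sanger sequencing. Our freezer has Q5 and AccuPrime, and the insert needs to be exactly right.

Most people would reach for the higher-fidelity enzyme, Q5, and here they would be right.

You may have seen different advice for 16S community sequencing. In that work, a partly extended strand from one organism can prime on the gene of another and produce a chimera. An enzyme with fewer base errors can make many more of these, so people who care about them should compare enzymes on a mock community.

Your tube contains one plasmid with a single 16S sequence. If an unfinished strand anneals to another template molecule, it is completed with the very sequence it would have had anyway. There is no second parent, so a mock comparison would tell you nothing useful. What could spoil your standard is a miscopied base, and fidelity is the proper guide to that.

Use Q5 with about 1 ng of plasmid for 25 cycles, at the annealing temperature recommended for your primers. Treat the product with DpnI to remove the bacterially grown template, then purify and clone it. Sequence two or three colonies and keep one that matches the original.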